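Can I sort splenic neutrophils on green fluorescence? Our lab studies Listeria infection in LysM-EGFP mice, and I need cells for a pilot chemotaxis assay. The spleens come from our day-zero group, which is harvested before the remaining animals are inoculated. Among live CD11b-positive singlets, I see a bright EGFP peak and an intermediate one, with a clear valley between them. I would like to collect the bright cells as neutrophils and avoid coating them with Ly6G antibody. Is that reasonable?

Yes, go ahead. Your spleens come from mice that were never inoculated, and in uninfected LysM-EGFP mice, neutrophils are bright while monocytes are intermediate.

The time to worry is during established splenic Listeria infection. EGFP follows lysozyme promoter activity, which can change with activation and maturity. In those spleens, you should expect neutrophils and inflammatory monocytes to give largely overlapping histograms, so a gate borrowed from healthy mice would misclassify them. Brightness identifies a cell type only under conditions in which it has been checked against independent markers. The resting mouse is such a condition, and your two peaks are the expected pattern.

Gate live CD11b-positive singlets, put the boundary in the valley, and collect the bright side. Move the boundary slightly higher if purity matters more than yield. Do your usual purity check on a small aliquot of the sorted cells, which you can stain for Ly6G without exposing the rest to antibody. You can then use the remaining cells as neutrophils in your chemotaxis assay.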